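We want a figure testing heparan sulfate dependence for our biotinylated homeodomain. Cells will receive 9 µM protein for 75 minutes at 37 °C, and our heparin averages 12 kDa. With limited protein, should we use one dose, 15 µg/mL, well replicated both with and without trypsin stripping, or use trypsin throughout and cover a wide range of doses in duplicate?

The choice turns on how many molecules each competitor chain must handle. A multivalent binder facing more partners than it can hold may cluster them, opening an efficient route into the cell. The same binder in abundance disperses them and competes as intended.

Your single dose is 1.25 µM, giving about seven homeodomains to a chain with roughly three sites. Uptake could rise severalfold, probably because the clusters are endocytosed. That rise survives trypsin, so your paired samples would confirm that it was internal, and tempt you all the more to reject a role for heparan sulfate.

Take the second design. Heparin can either promote or block entry, and the ratio alone won't say which, since low doses inhibit in some hands with a different peptide. Use 0, 5, 15, 36, 70, 110 and 220 µg/mL. This brackets the estimated balance point at 36, and includes two competition doses with at least one chain per protein. Add replicates once you know the curve's shape.

Resist clearing any cloudy mixture, and get light-scattering readings at 0, 15 and 110. Reserve some protein for two tests of any enhancing dose. If aggregates are responsible, swapping in 20-residue heparin should remove the gain, while long heparin at 4 °C should bring uptake below that of equally cold protein alone.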